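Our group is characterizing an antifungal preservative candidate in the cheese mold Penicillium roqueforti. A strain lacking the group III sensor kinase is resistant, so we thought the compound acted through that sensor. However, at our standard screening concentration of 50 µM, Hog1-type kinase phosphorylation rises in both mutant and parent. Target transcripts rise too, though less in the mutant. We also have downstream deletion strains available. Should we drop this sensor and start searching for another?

Repeat the comparison at doses scaled to growth inhibition before dropping it. Find the concentration that reduces parental growth by 90%, the IC90, and divide 50 µM by it. A large ratio would mean that excess compound might be bypassing a sensor that is essential for signaling at lower doses.

Treat both strains with vehicle and roughly 1, 10 and 100 times the IC90, as solubility allows. Plate estimates may need adjusting for broth. Measure phosphorylation and transcripts against each strain's vehicle control and the untreated parent.

Base your decision on the lowest doses that clearly activate the parent. If the mutant is flat there but still responds to osmotic shock, keep the sensor and report the range where it is required. If it responds equally there, the sensor is dispensable for that response. Use your downstream deletions at the highest dose to locate any extra input, and assess growth separately.

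Your compound may have no bypass, and there is no general cutoff. Recheck the series whenever culture age, medium or exposure changes.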